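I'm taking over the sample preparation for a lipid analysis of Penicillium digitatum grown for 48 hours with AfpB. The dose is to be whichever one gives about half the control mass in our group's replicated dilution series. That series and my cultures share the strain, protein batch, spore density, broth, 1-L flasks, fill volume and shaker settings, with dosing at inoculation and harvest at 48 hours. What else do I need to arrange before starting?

With AfpB, my first thought is to ask where the dose comes from. A fraction of a microplate MIC would worry me. There is a P. digitatum strain for which MIC/16, present from the start, means no measurable mycelium in shaken flasks after two days, and even MIC/130 means losing about 95%.

This dose, though, comes from weighed growth in the vessel I'll be using, with matching protein, inoculum, medium and timing. It already reflects how potent AfpB is in my cultures. Another range-finding run would repeat the same measurement, and lowering the dose to allow for a plate-to-flask gap would only weaken the intended treatment.

What remains is routine. I'll read the concentration and its yield from the series, divide the mass needed for lipid extraction by that yield, and round up to get flasks per replicate. I'll grow untreated controls alongside, record the harvest weights, and express lipids per unit of biomass. I'm booking the shaker and using the dose as it stands.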